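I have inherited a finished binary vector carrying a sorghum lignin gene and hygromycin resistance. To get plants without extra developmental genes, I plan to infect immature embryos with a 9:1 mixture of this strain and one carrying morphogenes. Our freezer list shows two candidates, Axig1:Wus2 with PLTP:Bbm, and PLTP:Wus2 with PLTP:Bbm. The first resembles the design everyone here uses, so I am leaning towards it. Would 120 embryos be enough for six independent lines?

**Best answer:** That number is reasonable if you take the PLTP:Wus2 vector. With the other, you could get no lines at all.

Axig1 earned its reputation in constructs where Wus2 and the trait enter the same cell, which needs only a little WUS protein. In your mixture, the cells you want have no introduced Wus2. They must be stimulated by neighbours, and that calls for a strong promoter on Wus2 itself. Having PLTP on Bbm does not seem to compensate.

For sizing, divide six by about 0.10 independent, morphogene-free events per embryo, then double it for safety. That gives your 120. Treat the rate as provisional, since a lignin construct may do worse than a reporter.

Select on 20 mg/L hygromycin during maturation, use PCR to remove escapes and morphogene carriers, and distinguish plants from one embryo by their T-DNA junctions.

The promoter explanation is likely but unproven. You can check it by trying both vectors on one harvest. Score trait-positive shoots, because early fluorescence would show only delivery.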